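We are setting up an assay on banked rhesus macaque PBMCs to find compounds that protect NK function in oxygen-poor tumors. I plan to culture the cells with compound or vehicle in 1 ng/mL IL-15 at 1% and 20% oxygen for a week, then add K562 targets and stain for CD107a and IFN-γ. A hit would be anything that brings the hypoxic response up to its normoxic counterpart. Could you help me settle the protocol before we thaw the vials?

Settle the harvest day first, because a week may leave you no deficit to rescue. In human PBMCs, both responses are suppressed on day 3, but by day 7 CD107a evens out and IFN-γ is higher in hypoxia. The likely reason for the reversal is that normoxic cells divide and lose cytokine output. A compound that merely changes their proliferation could therefore shift your score.

The human evidence is limited and may not carry over to macaques. Label whole PBMCs from a few animals with a division dye, and test vehicle cultures on days 3 and 7. Challenge for five hours at the assigned oxygen level. Subtract unstimulated percentages, then divide the net response at 1% by that at 20%. If hypoxic IFN-γ is higher, see whether the gap shrinks among cells with equal division counts.

Screen on day 3 if the pilot confirms suppression there. Report both arms, and require each hit to raise the hypoxic response itself above vehicle. Confirm hits by measuring target death, since killing can remain impaired on day 7 despite normal degranulation.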